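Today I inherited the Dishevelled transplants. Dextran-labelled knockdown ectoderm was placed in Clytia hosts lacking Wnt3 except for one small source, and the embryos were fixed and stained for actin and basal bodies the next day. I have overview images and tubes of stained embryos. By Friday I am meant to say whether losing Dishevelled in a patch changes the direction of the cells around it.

Most people would pool every surviving graft, draw arrows on flat projections and credit any turning to the morpholino. But a graft that has not merged properly can itself act as an aboral pole, redirecting even distant cells, and projection would hide its bulge.

I need controls identical except for the Dishevelled morpholino. A few clean ones will not exclude an occasional artefact, so my main job is to judge each graft's shape.

I will mount the embryos with spacers and image actin deeply enough for side views. With basal bodies hidden, I will flag protrusions, radial rosettes and smooth borders with stretched host and donor cells around them, calibrating height and elongation on ungrafted ectoderm. Only flush, unflagged grafts will count towards gene function. The others get their own analysis and a frequency per treatment, since Dishevelled loss could hinder integration.

Next I will note each graft's distance from the Wnt3 source. Proximity can mask reversal, so a negative there tells me nothing.

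Each cell's angle is atan2(Δy, Δx), measured from apical centroid to basal body and normally pointing orally. Offsets under 1 µm go into a separate unpolarised count. I will compare circular means and spreads inside the graft and on its oral, lateral and aboral sides, with embryos as replicates.

What would persuade me? Strabismus and Flamingo knockdowns spare oral and lateral neighbours, with polarity detouring around the patch and reversing aborally. An artefact gives a radial field, continuous across the border, with aboral sides facing the graft. Both involve reversal, so I must read flanks, border and shape together.

Those descriptions come from few embryos, and Dishevelled may differ. A pole around flush grafts, absent from controls, could be real. To check, I will inject morpholino and tracer into one blastomere at about the 16-cell stage and look for the effect in flat tissue.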